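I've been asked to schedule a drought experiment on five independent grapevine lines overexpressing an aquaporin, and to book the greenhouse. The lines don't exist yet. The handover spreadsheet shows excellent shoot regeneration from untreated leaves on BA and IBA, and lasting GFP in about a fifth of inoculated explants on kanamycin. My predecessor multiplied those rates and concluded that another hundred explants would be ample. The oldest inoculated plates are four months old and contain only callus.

I can't book anything from that multiplication. It assumes that selected, infected cells regenerate like untreated leaves, and those old plates suggest otherwise. I first need a medium that yields transgenic shoots.

Simply increasing IBA could waste months, so I'll compare it with IAA on inoculated explants under kanamycin. The full grid is 0.1–0.5 mg/L of each auxin, in tenths, against 1.5, 2.0, 2.5 and 3.0 mg/L BA. With our limited stocks, I'll begin at 2.5 BA with 0.3, 0.4 and 0.5 IAA, keeping a few old-medium plates. The favored 0.4 dose is weakly established and comes from another cultivar, so I'll widen the search if needed.

Each group stays on its own hormones from preculture to shoots. I'll use 150 explants each, across plates and batches, which should reveal a 2% rate, and compare independent GFP shoots per explant inoculated.

Five confirmed lines would take around 250 explants even optimistically, and probably far more. I'll reserve the greenhouse once rooted plants pass PCR and Southern checks.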